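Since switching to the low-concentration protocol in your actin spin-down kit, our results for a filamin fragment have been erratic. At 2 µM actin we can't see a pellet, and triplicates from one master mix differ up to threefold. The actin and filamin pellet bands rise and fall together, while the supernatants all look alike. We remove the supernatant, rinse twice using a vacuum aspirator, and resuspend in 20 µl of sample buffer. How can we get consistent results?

You are most likely losing part of the pellet during the rinses. Actin and filamin varying together, with matching supernatants, suggests that binding and sedimentation are consistent and the variation arises afterwards. An invisible pellet is normal here: 50 µl of 2 µM actin contains only about 4 µg, which an aspirator can easily remove unnoticed.

For your next run, skip the aspirator and both rinses. Mark the outward-facing side of each tube before spinning. As soon as the rotor stops, draw off the supernatant by hand with a gel-loading tip against the opposite wall. Include a filamin-only tube at each concentration to correct for carryover and any fragment that sediments alone. If that background is too high, add one gentle rinse with polymerization buffer, also removed by hand.

Incomplete resuspension can produce the same pattern, because 20 µl can miss a pellet on the wall. Use 1× sample buffer equal to the original reaction volume, pipette it repeatedly over the marked spot, leave it for 10 to 15 minutes, and mix again before transferring and heating.

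To confirm the cause, spin six tubes from one master mix and process three each way. Run equivalent fractions of input, supernatant and pellet. With the new handling, supernatant plus pellet should roughly equal the input, and replicates should agree within about 10 to 15%. If protein is still missing, extract the emptied tubes with hot sample buffer. Finding actin there means that resuspension needs more time.

Express binding as the ratio of filamin to actin in each pellet, which corrects for modest losses and may rescue your existing data. If recovery remains erratic, measure filamin depletion from the supernatant against the filamin-only control, provided at least 20% or so binds. For weaker binding, double the reaction volume to get a larger pellet, or return to your previous actin concentration.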